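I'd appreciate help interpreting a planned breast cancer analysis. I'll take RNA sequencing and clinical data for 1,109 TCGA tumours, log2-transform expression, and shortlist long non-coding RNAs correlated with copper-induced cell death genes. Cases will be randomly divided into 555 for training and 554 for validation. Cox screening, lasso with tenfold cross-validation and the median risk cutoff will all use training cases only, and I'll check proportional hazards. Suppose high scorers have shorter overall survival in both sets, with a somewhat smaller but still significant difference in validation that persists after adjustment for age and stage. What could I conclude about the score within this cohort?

I first wonder what separates the two sets, besides one being used for fitting. A single split could leave them with different mixes of stage, age or subtype. With about 555 cases each, though, proportions will typically differ by only two or three percentage points. More importantly, high and low scorers are compared within the validation set, so a difference in baseline risk between sets cannot create that separation. Its persistence after adjustment also argues against age or stage explaining it.

Next I check for leakage, since the shortlist uses all the tumours. That step uses only correlations between transcripts and never sees survival. Screening, coefficients and the cutoff all come from training cases, so the validation outcomes remain a fair test. The smaller validation effect is what I would expect once training optimism is removed.

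I would conclude that the score is an internally validated prognostic marker for overall survival in this TCGA cohort, carrying information beyond age and stage. The effect to report is the adjusted validation hazard ratio with its confidence interval. Performance in other cohorts and any role in copper-induced death remain separate questions.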